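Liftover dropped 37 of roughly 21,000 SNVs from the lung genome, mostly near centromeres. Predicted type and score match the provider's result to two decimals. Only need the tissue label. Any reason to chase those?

No, you can go ahead with the tissue label. Those 37 are under 0.2% of your SNVs, and losses near centromeres are expected because those repetitive regions differ a lot between genome builds.

Tissue classifiers rely mainly on broad patterns, such as the mutation spectrum and regional mutation density, which so few variants will barely shift. Matching the provider's type and score is good evidence that the conversion preserved what matters.

Keep the rejected variants file, and note the two builds, the chain file and the number dropped for your methods.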